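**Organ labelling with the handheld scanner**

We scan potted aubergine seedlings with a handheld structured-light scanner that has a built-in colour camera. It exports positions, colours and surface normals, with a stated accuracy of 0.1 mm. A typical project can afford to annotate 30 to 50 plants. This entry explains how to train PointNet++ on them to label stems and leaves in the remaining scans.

The scanner triangulates positions from a projected pattern, photographs colour and derives normals from the surface. Once stored, colours and normals survive any displacement of the points, so we can scramble positions during training and still leave clues to organ identity.

1. Rescale each seedling to height 1 and retain its exported normals. Recalculating them after adding noise would corrupt them.
2. On each training load, add independent Gaussian noise to x, y and z only. New draws probably discourage memorisation. Keep evaluation scans clean.
3. Turn off noise clipping, because a default cap can silently cancel large settings.
4. Compare standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, however shapeless the seedlings become. This matters most: noise near 0.1 mm may achieve nothing, whereas 0.04-0.11 can bring about 15 more points of stem F1.
5. Extend the range until validation stem F1, averaged over seeds, flattens, and choose there. Class averages understate the differences.
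6. Check that held-out loss no longer climbs, then test on unused plants, because support for these values is thin and gains may differ between instruments.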